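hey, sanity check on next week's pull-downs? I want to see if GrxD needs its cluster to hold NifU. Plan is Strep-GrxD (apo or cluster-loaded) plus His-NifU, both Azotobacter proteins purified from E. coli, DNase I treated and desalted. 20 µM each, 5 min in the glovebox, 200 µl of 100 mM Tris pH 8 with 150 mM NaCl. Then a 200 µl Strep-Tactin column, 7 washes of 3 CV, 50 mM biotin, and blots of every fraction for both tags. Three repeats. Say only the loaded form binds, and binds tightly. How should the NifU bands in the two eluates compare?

Each reaction contains 4 nmol of GrxD, which should fit within the capacity of 200 µl of Strep-Tactin, so both forms should be captured similarly. At 20 µM, a tight complex should form readily within five minutes.

NifU could stick to the resin by itself, but a His tag has no particular affinity for Strep-Tactin. To obscure the comparison, a substantial amount would have to survive 21 column volumes of washing in 150 mM salt and then emerge with biotin. That is unlikely, and the apo reaction would reveal it anyway.

Loaded GrxD could also lose its cluster, to oxygen or to NifU, and release its partner. Keeping the column and buffers in the glovebox deals with oxygen. Transfer could weaken the band, but erasing it would require nearly complete transfer and release during a short run without added thiol, which is not the expected behaviour of the stable, tight complex supposed here.

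The loaded GrxD eluate should therefore show a clear NifU band, while the apo eluate should show little or none, with its NifU appearing in the flowthrough and early washes. Comparable Strep-GrxD bands in both eluates will confirm that the difference reflects cluster-dependent binding.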